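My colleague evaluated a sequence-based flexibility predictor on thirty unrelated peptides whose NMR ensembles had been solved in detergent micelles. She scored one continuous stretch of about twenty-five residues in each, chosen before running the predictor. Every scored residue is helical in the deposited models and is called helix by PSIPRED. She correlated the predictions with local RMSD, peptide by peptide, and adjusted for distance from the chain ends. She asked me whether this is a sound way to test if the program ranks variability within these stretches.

Her approach is sound. Such correlations mislead when the scored residues mix loops, strands and helices. Loops usually vary most, so a program can score well just by telling the classes apart. In that situation it has to beat a rule that ranks predicted coil above strand above helix.

Here every scored residue is helix, both as predicted and as observed. Differences between classes cannot contribute to her result. The rule would give all residues the same value, and its correlation would be undefined. She can finish the ordinary analysis as follows.

1. Superpose each ensemble in sliding windows of ten residues, and average each residue's RMSD over the windows that contain it. This keeps rigid-body movement out of the profile.

2. Keep the stretches as originally chosen. Within each one, rank the predictions and the RMSD values, giving ties their average rank. The Pearson correlation of those ranks is that peptide's Spearman coefficient.

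3. Retain the adjustment for the ends, since helices often fray there. Regress both sets of ranks on ranked distance to the nearest terminus, and correlate the residuals.

4. Report the median and spread of the raw and adjusted coefficients. Test them against zero with a Wilcoxon signed-rank test, counting each peptide once, because neighboring residues are not independent.

5. Inspect any strongly negative peptide for a disulfide or bound cofactor that might alter its flexibility.

If the coefficients are reliably positive, she can conclude that the program ranks local ensemble variability within these helices. That conclusion does not extend to whole proteins with mixed structure. It also says nothing definite about the size or speed of the motions, because models can differ simply where restraints are scarce. Those questions would need data such as relaxation measurements.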